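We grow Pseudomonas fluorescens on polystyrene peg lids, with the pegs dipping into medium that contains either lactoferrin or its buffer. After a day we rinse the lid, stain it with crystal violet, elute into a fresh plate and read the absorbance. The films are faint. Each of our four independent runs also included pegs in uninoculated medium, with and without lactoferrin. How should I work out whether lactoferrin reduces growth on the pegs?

A protein can leave more stain on sterile plastic than on plastic exposed to a culture, so your uninoculated lactoferrin pegs may overstate the background on colonised ones. Subtracting them could make an inactive protein look inhibitory.

Average each of the four peg groups within each run and plot them raw. Subtract the sterile buffer pegs from both inoculated groups, then test D, the lactoferrin culture minus the buffer culture, across your four runs. Separately report the interference, I, which is sterile lactoferrin minus sterile buffer.

If sterile lactoferrin pegs clearly outstain inoculated lactoferrin pegs, their signal cannot be the culture's background. A lower reading does not prove that it is. Assuming that somewhere between none and all of the interference persists with cells, the effect lies between D − I and D, apart from sampling error.

Extra dye retention cannot explain a clearly negative D, while a D near zero means no detectable change in staining. Because your films are faint, confirm that buffer cultures clearly exceed their blank. Settle doubtful cases with viable counts from rinsed pegs.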